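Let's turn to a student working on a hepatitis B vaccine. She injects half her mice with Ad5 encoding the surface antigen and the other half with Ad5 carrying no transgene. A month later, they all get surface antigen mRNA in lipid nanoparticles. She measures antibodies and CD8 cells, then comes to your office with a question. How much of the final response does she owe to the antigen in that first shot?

Tell her to compare the two groups she already has. She should take the difference in mean log antibody titer, attach a 95% confidence interval, and convert it to a fold change. Then she should make a separate comparison for the CD8 cells.

Some of you hesitated at the empty adenovirus, so remember when it misleads us. It leaves a mouse immune to Ad5. If the next vaccine also travels in Ad5, responses to its cargo are usually diminished, and that handicapped control makes priming look too good. There you would make buffer followed by vaccine your main comparator. And because the literature is not unanimous, with antibodies occasionally increasing, you would test empty-first against buffer-first in your own hands.

Now, what carries her second dose? It is a lipid nanoparticle. It has no Ad5 proteins for that immunity to recognize, so her controls face no such handicap. Both groups got the same adenoviral particles, differing only in the transgene, and the transgene is exactly what she asked about. Her design is sound as it stands.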